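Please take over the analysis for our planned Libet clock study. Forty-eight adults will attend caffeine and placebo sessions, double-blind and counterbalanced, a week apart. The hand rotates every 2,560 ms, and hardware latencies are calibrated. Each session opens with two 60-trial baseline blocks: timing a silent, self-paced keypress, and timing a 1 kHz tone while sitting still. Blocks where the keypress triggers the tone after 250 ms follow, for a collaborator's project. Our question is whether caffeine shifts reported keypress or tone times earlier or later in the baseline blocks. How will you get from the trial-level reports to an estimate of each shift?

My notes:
Each trial gives me a reported clock position and a true one, and their difference is the judgement error. The dial wraps, so a report just before twelve for an event just after it must count as slightly early. Wrapping differences into plus or minus 1,280 ms handles that. Errors should be tens to a couple of hundred milliseconds, far from the boundary, so circular modelling would add nothing to ordinary means.

Could the collaborator's blocks contaminate mine? Pairing a keypress with a tone can pull their perceived times together, but my blocks come first, with silent presses and tones heard at rest. Any learned expectation would have to survive a week, and counterbalancing spreads a general second-visit effect equally across treatments. I see no reason to discard or adjust anything on that account.

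People also read a moving hand with their own biases, which can exceed a plausible drug effect. Stable biases cancel when each person is compared with themselves, as does any fixed hardware delay. Caffeine might change how the hand is seen, which would matter for a claim about mechanism. Our question concerns reported times, though, so that would be a legitimate part of the shift.

As for noise, if trial scatter were around 80 ms, sixty trials would locate a block mean to roughly 10 ms. Day-to-day variation will add to this, but the spread of participants' differences captures both. With equal trial counts, a trial-level mixed model should give practically the same answer.

I'll average the wrapped errors, reported minus actual in milliseconds, for each participant, session and baseline task, then subtract placebo from caffeine. For keypress and tone separately, the estimate will be the mean of those 48 differences with its 95% paired t interval. Negative values will mean earlier reports under caffeine, and positive values later ones. I have little doubt that this simple paired analysis is sufficient.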